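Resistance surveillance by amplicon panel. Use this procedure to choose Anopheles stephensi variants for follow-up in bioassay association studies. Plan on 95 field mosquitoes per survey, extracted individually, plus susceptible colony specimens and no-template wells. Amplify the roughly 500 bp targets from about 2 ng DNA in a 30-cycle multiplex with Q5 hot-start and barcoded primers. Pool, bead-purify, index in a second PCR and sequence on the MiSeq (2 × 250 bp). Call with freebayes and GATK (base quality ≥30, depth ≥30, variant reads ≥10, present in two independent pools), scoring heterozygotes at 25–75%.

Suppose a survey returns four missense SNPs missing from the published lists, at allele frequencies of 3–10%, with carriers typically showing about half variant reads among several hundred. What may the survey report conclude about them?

Each mosquito is diploid and individually barcoded, so a true variant should make up about half of its reads in a heterozygote and nearly all in a homozygote. With a genome of roughly 240 Mb, 2 ng of DNA supplies roughly 8,000 copies of each target.

This matters when asking whether unlisted variants could be amplification or sequencing errors. Even a first-cycle polymerase error would affect only one template among thousands, and Q5 makes few. Miscalls at Q30 occur at about 0.1% or less, and barcode misassignment normally contributes only a small minority of reads. None of these approaches half of several hundred reads. Moreover, frequencies of 3–10% correspond to about 6–19 of the 190 chromosomes sampled, so each change recurs in several separately extracted mosquitoes, as well as in two independent pools. Such errors are not a credible explanation.

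The report may therefore conclude that the four SNPs are genuine missense polymorphisms in the sampled population, absent from the published lists consulted. For each, give the gene, position, amino acid change, genotype counts and allele frequency with a confidence interval, and state whether it occurs in the susceptible colony. List all four as candidates for the bioassay association studies, which will determine whether they relate to resistance. Give priority to changes at conserved residues or near insecticide-binding sites, and to the commoner alleles, for which enough carriers will be easier to collect.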